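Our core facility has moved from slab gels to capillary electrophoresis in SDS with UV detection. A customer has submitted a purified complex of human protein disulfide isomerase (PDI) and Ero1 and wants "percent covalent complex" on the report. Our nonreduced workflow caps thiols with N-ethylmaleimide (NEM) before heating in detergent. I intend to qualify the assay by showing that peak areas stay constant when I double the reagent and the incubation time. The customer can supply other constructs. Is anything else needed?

Yes, because constant peak areas cannot show that the bond survived preparation. PDI's resolving cysteine, the second in its active site, appears to be out of NEM's reach in the folded complex. Once detergent loosens the fold, it can split the link even with NEM present. You could reproducibly lose most of the covalent complex before injection. Qualify the assay this way instead.

1. Obtain material purified by affinity and size exclusion, and run it reduced. Convert migration-time-corrected areas to a PDI:Ero1 molar ratio using each protein's detector response. This establishes how much is associated.
2. Give another aliquot 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer and 95°C for 5 minutes. Match concentrations and normalize to an internal standard. Compute 1 − (nonreduced Ero1 monomer area ÷ reduced Ero1 monomer area). A result well short of the associated fraction is a warning.
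3. Above all, request complex made with Cys400-to-alanine PDI and prepare it in parallel. Much greater linkage points to cleavage by Cys400. Should Ero1 misfold, the customer can co-express a second isomerase that does not co-purify.
4. Have the other active site mutated separately. Overlay the traces and reject any mutant complex that migrates differently from wild type, as it may be non-native.
5. Request Ero1 lacking its suspected linking cysteine. Stable protein that no longer brings PDI along supports disulfide-dependent association.
6. Label the wild-type percentage a lower bound, and list the stoichiometry and mutant percentage beside it. Note that the mutation can also stabilize a short-lived bond.

While waiting for constructs, try an acid quench before denaturing alkylation, or add SDS buffer containing 50 mM NEM and heat immediately. Neither is known to be quantitative here, so a small complex peak would still not prove noncovalent binding.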